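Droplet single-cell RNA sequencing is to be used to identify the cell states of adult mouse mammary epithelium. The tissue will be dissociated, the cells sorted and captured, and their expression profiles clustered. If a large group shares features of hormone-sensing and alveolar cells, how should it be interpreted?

Everything inside a droplet receives one barcode. Two cells captured together therefore read as one RNA-rich cell halfway between them. Some mammary clusters bear this doublet signature even after sorting, and outnumber loading estimates, which cover only random pairing. So suspect doublets first, and imitate their formation by averaging the two parents' mean normalized profiles. Correlate the group's mean with that mixture and with each parent. A workable screen demands a close mixture match plus elevated counts, no exclusive markers and concentrated doublet-detector calls. Set the group aside as putative doublets only when all four agree.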